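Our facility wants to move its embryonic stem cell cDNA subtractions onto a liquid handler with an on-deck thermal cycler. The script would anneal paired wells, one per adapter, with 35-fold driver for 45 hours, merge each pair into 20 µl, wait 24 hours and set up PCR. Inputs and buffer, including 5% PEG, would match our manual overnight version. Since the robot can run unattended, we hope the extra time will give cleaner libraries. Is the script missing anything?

It needs a PEG dispense at the merge. Embryonic stem cell cDNA that anneals for over about 18 hours in the first round produces no amplifiable library when the second round is also at 5% PEG, so you would be automating empty wells. At 15% in the second round, libraries amplify after 45 hours and are better enriched.

Have the robot mix 5 µl of 55% PEG into each 20 µl pool, recalculating if the recovered volume differs. Leave out any denaturation at the merge, hold for 24 hours, and then start the PCR setup.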